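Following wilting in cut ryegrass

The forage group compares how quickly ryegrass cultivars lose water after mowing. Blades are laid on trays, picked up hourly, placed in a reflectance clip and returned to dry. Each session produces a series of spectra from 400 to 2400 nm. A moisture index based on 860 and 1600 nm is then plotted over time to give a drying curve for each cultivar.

Handling can flip a blade between readings. Wheat flag leaves look wetter from beneath, being more reflective in the near-infrared and less so at 1600 nm, probably through structure or composition. Their deep water bands indicate the reverse.

1. Measure both sides of fresh and wilted blades, because ryegrass needs its own check.
2. Test within-blade index differences at each stage, because flipping could mimic drying.
3. Where differences appear, always present the same side, or fit the PROSPECT model for water thickness, which seems free of this bias in wheat. Verify that here too.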